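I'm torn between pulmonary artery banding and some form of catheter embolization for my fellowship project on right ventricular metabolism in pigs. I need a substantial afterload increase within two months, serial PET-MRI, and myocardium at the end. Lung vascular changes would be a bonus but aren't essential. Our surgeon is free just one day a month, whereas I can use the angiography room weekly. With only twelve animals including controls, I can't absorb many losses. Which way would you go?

I'd band them. It raises afterload reliably within two months, whereas embolization takes repeated anesthetics and can't be loosened if you overshoot.

- Allocate seven to banding and five to sham surgery, mixing both across two or three surgical days and timing scans from each operation.
- Use young pigs and tighten to a right ventricular systolic pressure around half systemic, loosening if arterial pressure falls or the ventricle distends. Growth then adds load gradually, limiting losses.
- Use a nonmetallic band, sutured against migration, and avoid clips and wires for MRI.
- Check gradients by echo every two weeks, and standardize fasting and anesthesia, since both alter myocardial tracer uptake.

I'd choose embolization if staggered surgery won't fit your deadline or lung vascular disease becomes essential. Use 15 cm strands of size 0 silk, 15–30 as pressures allow, in each of three weekly sessions (left, right, left). They plug large arteries and can give severe hypertension within your window, but the method is less established, so allow for deaths from acute right ventricular failure.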